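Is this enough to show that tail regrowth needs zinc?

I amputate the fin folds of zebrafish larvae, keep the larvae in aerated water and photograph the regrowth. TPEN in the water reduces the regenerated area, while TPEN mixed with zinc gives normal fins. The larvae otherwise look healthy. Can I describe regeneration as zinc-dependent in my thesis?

People usually take zinc rescue as proof, but it also appears when copper is responsible. With oxygen present, TPEN strips tightly bound Cu(I) by trapping it as Cu(II), and zinc loading prevents this as well.

Treat siblings in parallel with vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 carrying equimolar Cu(I), after finding tolerated doses for your larvae. If PSP-2 impairs regrowth and its copper complex does not, copper is implicated. If only TPEN acts despite measured copper depletion by PSP-2, zinc becomes likelier, though still unproven.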